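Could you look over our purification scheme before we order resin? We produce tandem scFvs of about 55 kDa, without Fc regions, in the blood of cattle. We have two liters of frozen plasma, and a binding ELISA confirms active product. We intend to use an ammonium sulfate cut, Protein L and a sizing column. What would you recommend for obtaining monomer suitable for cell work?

Order Protein G as well. Apply your neutralized Protein L eluate in PBS at pH 7.2 and collect what does not bind. Your fragments should emerge there, leaving bovine IgG behind; measure both before and after. Although Protein L supposedly ignores cattle antibodies, IgG can carry over, probably through sheer abundance. So can albumin–product complexes and a kappa species near 50 kDa, which sizing leaves with the monomer. Screen the sizing fractions on silver-stained 8% gels, with and without reduction, blot for albumin and product, and leave out the dimer shoulder.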